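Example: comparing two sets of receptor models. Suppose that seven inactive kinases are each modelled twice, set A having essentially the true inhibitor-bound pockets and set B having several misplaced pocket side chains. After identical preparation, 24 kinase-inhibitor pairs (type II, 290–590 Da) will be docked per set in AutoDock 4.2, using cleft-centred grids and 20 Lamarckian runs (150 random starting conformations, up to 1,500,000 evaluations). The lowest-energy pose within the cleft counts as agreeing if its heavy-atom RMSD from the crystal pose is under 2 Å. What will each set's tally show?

Your tallies depend on the docking as well as the models, so I would first ask whether AutoDock could miss the crystal pose in a correct pocket. It can, particularly for the largest, most flexible inhibitors, where 1,500,000 evaluations may not converge. To erase the comparison, however, it would have to fail on most pairs. That is unlikely, because a true type II pocket is a long, snug channel with hinge, αC glutamate and DFG contacts that strongly constrain the pose, and you have 20 attempts to find it. Expect this to cost a handful of pairs.

The other question is whether set B's errors matter. Misplaced solvent-facing side chains would do little, but several errors within such a tight pocket will probably obstruct it or remove an anchoring contact. A rigid receptor cannot relax, so ligands will tend to shift, flip or bind only partway in.

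Set A should therefore agree for most pairs, as a rough estimate 17 to 22 of 24, and set B for clearly fewer, probably half or less. B's failures should cluster in kinases where the gatekeeper, DFG phenylalanine or αC glutamate blocks the channel. The gap can reasonably be read as a difference in pocket quality.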